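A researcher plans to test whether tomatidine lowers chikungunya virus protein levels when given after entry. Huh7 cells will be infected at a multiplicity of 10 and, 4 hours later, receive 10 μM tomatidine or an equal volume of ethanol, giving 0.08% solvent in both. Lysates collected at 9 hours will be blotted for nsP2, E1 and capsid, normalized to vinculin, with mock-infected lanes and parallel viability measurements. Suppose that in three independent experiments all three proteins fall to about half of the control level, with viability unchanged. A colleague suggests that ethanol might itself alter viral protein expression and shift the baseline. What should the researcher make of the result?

Let's follow an infected cell. At a multiplicity of 10, nearly every susceptible cell meets virus at the start. By four hours, entry is largely complete and replication is under way. The cell then receives ethanol, with or without tomatidine, and spends five hours making viral RNA and protein before we lyse it.

What does the ethanol do? At 0.08% it is roughly 14 mM, a mild exposure for Huh7 cells, though a small metabolic effect is possible. Crucially, both groups receive the same amount for the same time, so any baseline shift is already in our control. To explain the difference, ethanol would have to act differently in the presence of tomatidine, strongly enough to halve three proteins. Nothing suggests that. An infected, solvent-free lane would measure the baseline shift, but our comparison does not need it.

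Could the cell simply be failing by nine hours? We would need substantial extra damage in the treated wells, and unchanged viability with vinculin normalization argues against that. A subtler slowing of host translation remains possible, since vinculin is long-lived, but that concerns how the compound lowers viral protein. Likewise, with almost all cells infected initially, reduced secondary spread cannot plausibly account for a halving.

We should accept the result: tomatidine added after entry lowers nsP2, E1 and capsid to about half of the matched vehicle level, without detectable loss of viability. This supports a post-entry effect, while leaving open whether it acts on RNA synthesis, translation or protein stability.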